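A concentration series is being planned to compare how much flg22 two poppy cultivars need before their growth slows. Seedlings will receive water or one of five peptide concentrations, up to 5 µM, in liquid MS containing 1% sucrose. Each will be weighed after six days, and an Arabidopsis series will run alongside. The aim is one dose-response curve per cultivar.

Start with what produces each weight. Let W be the mean mock weight and f the fraction lost at a given dose. Treated seedlings then average W × (1 − f), so percent inhibition is 100 × (1 − mean treated weight / mean mock weight).

Dividing removes W, but anything that changes f remains. In poppy, 1% sucrose can push f towards zero even in plants that perceive flg22. A flat curve therefore has two possible sources, the cultivar and the medium. Arabidopsis cannot distinguish them, since its f stays substantial with sugar present.

It follows that the medium must be varied while the cultivar stays fixed. First cross 0% and 1% sucrose with water and 5 µM flg22, matching MS strength and medium replacement. Weigh at least eight seedlings per combination and repeat independently. This also checks the sucrose explanation, which has only narrow support.

Then run the series without sucrose, provided controls are healthy and inhibition repeats. Expect roughly a quarter less weight at 5 µM. Report any cultivar gap that closes without sugar as medium-dependent.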